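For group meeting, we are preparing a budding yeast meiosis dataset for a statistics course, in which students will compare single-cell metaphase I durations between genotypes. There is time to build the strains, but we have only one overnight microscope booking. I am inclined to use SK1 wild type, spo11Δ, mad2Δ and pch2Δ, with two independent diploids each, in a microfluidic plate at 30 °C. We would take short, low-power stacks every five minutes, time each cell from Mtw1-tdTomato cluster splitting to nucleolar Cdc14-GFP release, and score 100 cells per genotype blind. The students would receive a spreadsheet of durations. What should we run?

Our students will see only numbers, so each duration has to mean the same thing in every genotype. Cdc14 release is a stand-in for anaphase, and a mutation could move a stand-in without moving the event. Does any of ours do that? First principles cannot say, but a small amount of experimental evidence suggests an answer: in mad2Δ, release commonly comes before kinetochore splitting, so the clock would stop before it started. Noting the order of the two events in each cell would expose the problem, although an average could hide it. Discarding reversed cells would bias the comparison, and choosing an earlier start would still leave anaphase called too soon.

The disappearance of most Rec8 cohesin remains a dependable sign of anaphase I in that mutant. We will therefore run the four genotypes, two diploids each, with Rec8-GFP replacing Cdc14-GFP. Durations will run from Mtw1 splitting to the first frame of sharp, sustained Rec8 loss, without waiting for the pericentromeric signal that lasts until meiosis II. We will keep the five-minute stacks and score 100 cells per genotype blind under that single rule.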